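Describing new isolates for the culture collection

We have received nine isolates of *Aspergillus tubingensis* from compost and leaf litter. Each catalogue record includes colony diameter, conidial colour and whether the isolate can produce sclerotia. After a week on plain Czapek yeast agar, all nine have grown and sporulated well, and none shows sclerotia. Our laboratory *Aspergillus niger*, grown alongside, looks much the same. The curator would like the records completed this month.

Leave the sclerotium field open. Laboratory *A. niger* also looks barren on ordinary agar, yet forms sclerotia readily with Triton X-100. Other species need their own validation, so treat this as a pilot.

1. Pour malt extract agar with 0, 0.05, 0.1, 0.5 and 1% (v/v) Triton X-100. The top dose works best for *A. niger*, but these isolates may differ.
2. Repeat the series in potato dextrose agar, another permissive base. Avoid Aspergillus minimal and complete media, on which induction fails.
3. Spread 25–100 conidia per plate to obtain single-spore colonies. Include laboratory *A. niger* at 1% to show that each batch works.
4. Grow at 30°C with consistent lighting. Examine colony margins under a stereomicroscope on day 6, and on day 14 to catch slow responders.
5. Record sclerotia per well-separated colony, together with colony size, because poor growth on detergent could explain a zero.
6. Perform about three independent runs, since induction varies. Catalogue positives with their conditions, and negatives as "not observed under the conditions tested".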